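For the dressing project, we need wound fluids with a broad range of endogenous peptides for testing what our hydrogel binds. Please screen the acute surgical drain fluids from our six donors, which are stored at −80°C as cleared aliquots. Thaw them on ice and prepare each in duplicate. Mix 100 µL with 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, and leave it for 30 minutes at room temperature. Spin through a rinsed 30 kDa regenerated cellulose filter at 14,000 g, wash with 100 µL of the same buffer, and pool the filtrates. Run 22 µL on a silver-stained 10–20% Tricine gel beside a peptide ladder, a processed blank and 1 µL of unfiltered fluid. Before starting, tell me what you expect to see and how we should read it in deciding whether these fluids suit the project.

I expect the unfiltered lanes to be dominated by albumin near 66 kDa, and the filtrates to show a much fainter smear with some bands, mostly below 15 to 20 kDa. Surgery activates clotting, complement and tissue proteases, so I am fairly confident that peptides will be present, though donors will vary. Being present is different from being recovered, however. Before ranking donors, I need to ask whether a pale lane would describe the fluid or our way of extracting it. The filter discards the large proteins along with anything still attached to them, and duplicates would repeat that loss faithfully.

Reasoning makes this a possibility, but its importance had to be found by trying different buffers. Wound fluid filtered in urea alone tends to give sparse gels, whereas the surfactant RapiGest or trifluoroacetic acid, added beforehand, yields a fuller pattern. They probably loosen binding to proteins or the membrane, though that remains a suggestion.

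So the protocol as written will probably show only a few bands and undersell these fluids. I will include RapiGest at 0.05% final concentration during the incubation for every donor and the blank, keeping a urea-only aliquot of one fluid to reveal the difference. Fluids with broad, repeatable staining below about 10 kDa in the RapiGest lanes will go forward to the hydrogel tests.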